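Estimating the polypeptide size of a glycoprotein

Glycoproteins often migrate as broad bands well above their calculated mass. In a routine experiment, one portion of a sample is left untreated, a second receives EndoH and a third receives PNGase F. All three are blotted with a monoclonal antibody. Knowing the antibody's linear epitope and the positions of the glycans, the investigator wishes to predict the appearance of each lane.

First, mark occupied glycosylation sites across the entire epitope, including positions between critical contacts. Where they overlap, anticipate a weak or absent PNGase F band, even with a glycan-independent antibody. Better exposure cannot be assumed to help, because this enzyme also converts the glycosylated asparagine to aspartate, whose charge may disrupt binding. EndoH retains the asparagine and one sugar, so detection may persist. The supporting evidence is narrow, and each antibody needs testing. Stain the digests for protein and probe a duplicate blot for a distant epitope. If both reveal the protein, a blank lane means lost recognition.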